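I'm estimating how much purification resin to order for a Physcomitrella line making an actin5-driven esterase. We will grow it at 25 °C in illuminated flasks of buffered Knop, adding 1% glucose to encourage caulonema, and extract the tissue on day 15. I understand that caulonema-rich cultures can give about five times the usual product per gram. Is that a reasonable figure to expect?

Your estimate borrows the benefit of one treatment and assigns it to another because both cause the same visible change. But a treatment does many things to a cell, and the change you can see may not be the one responsible for the benefit. Reaching that appearance by another route guarantees nothing.

The fivefold figure belongs to auxin, in flasks at about one week. Sugar also induces caulonema, with shorter and more pigmented cells, but sends product the other way. With 1% glucose, be prepared for less than a tenth of the sugar-free level per gram by day 15, and no appreciable extra tissue. This is an unexplained observation from one line, so the size may differ for your esterase. You could easily order far too much resin and then blame the purification for the shortfall.

Take out the glucose and test the hormone directly. Use Knop with microelements and 1 g/L MES at pH 5.5, starting at about 100 mg dry weight per litre. Compare at least three untreated flasks with three given 10 µM 1-naphthaleneacetic acid early on, and sample on days 7, 9, 12 and 15. Auxin can lower biomass, so the total gain may be smaller than the gain per gram. Base your order on product per gram times harvested fresh weight, taken at the measured peak.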